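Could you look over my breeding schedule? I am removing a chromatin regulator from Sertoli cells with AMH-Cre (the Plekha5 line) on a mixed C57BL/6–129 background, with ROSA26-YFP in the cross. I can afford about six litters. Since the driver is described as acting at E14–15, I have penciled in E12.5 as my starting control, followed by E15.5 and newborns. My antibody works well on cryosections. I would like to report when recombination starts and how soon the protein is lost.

Move your series earlier, to E11.5, E12.5 and E13.5, with E14.5 in reserve. Your intended control may be fully recombined, because this line can turn on YFP in essentially every Sertoli cell by E12.5. Protein loss can follow about a day later. The E14–15 figure reflects the stages examined and the sensitivity of the assays, so read it as "no later than."

With six litters, begin by staining E12.5. If labeling is complete, spend the next litters on E11.5, since only an earlier sample can document onset. Those gonads have no cords, so sex the embryos by PCR. Then collect E13.5, and continue to E14.5 or beyond only while protein persists. Drop the newborns, as deleted cells may die and leave no detectable excised allele.

Arrange the crosses to give some embryos with Cre, the reporter and wild-type target alleles. They will show the labeling pattern free of knockout effects.

Co-stain YFP and your protein with GATA4 or WT1, using cord position to distinguish Sertoli cells from other somatic cells. Avoid depending on AMH or SOX9, which may fade. Leave out the PAX8-positive rete, where this Cre is inactive. If Leydig cells express your protein, use them as an internal staining control.

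Work out two values for every embryo: YFP-positive Sertoli cells over total Sertoli cells, and protein-negative YFP-positive cells over total YFP-positive cells. State the interval in which each changes. If your youngest stage is fully labeled, say recombination occurred by that stage.

Should YFP-positive cells still contain protein at E12.5, do not conclude that deletion failed. Sort fetal YFP-positive cells and confirm excision by PCR.

Experience in other labs is mixed, and these timings come from one colony and one target. Your protein may last longer and E11.5 may not be negative, so check both directly.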